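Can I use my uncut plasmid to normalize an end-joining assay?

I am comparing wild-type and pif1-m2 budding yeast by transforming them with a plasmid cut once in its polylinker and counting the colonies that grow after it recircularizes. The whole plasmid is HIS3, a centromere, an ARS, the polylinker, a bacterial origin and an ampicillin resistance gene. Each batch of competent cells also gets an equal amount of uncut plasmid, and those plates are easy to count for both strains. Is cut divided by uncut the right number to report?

Best answer: Yes, that is the right ratio for your experiment.

There is one circumstance in which an uncut vector can mislead with this allele. Circles that retain a telomere seed, such as origin-containing chromosome fragmentation vectors, can give no pif1-m2 transformants despite needing no repair. The repeats are the suspected cause, although that has not been tested directly. In that case you would switch every strain to a seed-free control.

Your parts list contains no telomeric sequence. You have an ordinary centromeric plasmid, which is a kind that does transform pif1-m2, and your countable control plates agree with that. Keep the plasmid and the wild-type data you collected with it.

For each competent batch, divide the cut and uncut colony counts by their respective fractions plated. Then divide the corrected cut count by the corrected uncut count. Do this for at least three independent experiments, and show the mutant and wild-type ratios with their spread. You can also express the mutant as a percentage of the wild type run on the same day.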